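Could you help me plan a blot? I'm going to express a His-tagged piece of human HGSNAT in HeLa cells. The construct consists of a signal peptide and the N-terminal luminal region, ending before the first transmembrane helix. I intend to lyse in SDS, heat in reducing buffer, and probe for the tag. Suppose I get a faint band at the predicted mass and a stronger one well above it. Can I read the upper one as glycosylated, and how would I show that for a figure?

Yes, read it as a glycoform and keep your usual preparation.

The misleading HGSNAT band arises with the full-length, multipass protein. When that is extracted from HeLa cells directly in SDS and heated at 65°C, most of the signal runs about 25% above the glycosylated monomer, probably as an aggregate. Your construct stops before the first transmembrane helix. It is a soluble fragment, and its band above prediction is a real glycoform. You have no need for membrane isolation or a parallel cold detergent extract.

Here is how I would make the figure.

1. Transfect the construct and an empty vector in parallel, and harvest both at the same time.
2. Lyse in your SDS buffer and heat with reducing agent as planned.
3. Take two equal portions of the construct lysate. Adjust both to the supplier's conditions for PNGase F, including the nonionic detergent that keeps SDS from inhibiting the enzyme.
4. Add enzyme to one portion and the same volume of buffer to the other. Incubate them together at 37°C for the recommended time.
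5. Load the empty-vector lysate, untreated construct lysate, mock digest and digest on a gel suited to a small protein. Transfer and probe for the His tag.
6. Check that your bands are absent from the empty-vector lane. Expect the upper band to collapse toward the predicted mass with enzyme and to stay in place in the mock digest.

When you calculate that mass, include the tag and subtract the signal peptide if it is cleaved. If digestion leaves a ladder of intermediate bands, add more enzyme or incubate longer.

Show the mock and digested lanes next to each other, and label the upper band as the N-glycosylated fragment.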